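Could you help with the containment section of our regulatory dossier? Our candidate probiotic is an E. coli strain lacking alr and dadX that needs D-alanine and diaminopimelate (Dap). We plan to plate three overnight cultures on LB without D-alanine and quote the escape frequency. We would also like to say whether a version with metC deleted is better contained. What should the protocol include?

Plate both versions on a second agar alongside LB. In some such strains, D-alanine-independent colonies are roughly ten times more frequent on LFL (L-form-like) agar, where the clear LB advantage of deleting metC can become uncertain. LB alone could overstate both your claims.

Autoclave 75.2 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM MgSO4, and combine equal volumes.

Wash independent stationary-phase cultures. Plate on each agar with both, either or neither of 200 µg/mL D-alanine and 50 µg/mL Dap, and incubate at 37°C until counts level off. Divide selective by fully supplemented counts on the same agar, correcting for dilution. For empty plates, give a 95% upper bound of 3 ÷ viable cells plated.

Restreak several colonies on their selective agar and its fully supplemented version, excluding those that regrow only with full supplementation.

Deleting metC makes clearance of a strain needing both precursors more consistent in germ-free mice, so keep that version in contention. Submit both frequencies, rest the claim on the higher confirmed one, and choose between versions after testing gut persistence.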